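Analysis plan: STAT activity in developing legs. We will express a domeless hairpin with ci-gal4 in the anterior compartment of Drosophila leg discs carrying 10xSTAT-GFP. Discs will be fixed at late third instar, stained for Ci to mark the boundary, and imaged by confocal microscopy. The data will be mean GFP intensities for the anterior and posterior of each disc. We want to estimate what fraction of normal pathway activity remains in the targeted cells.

The baseline will come from separate discs. Dividing anterior by posterior assumes that untargeted cells are unaffected, and JAK/STAT knockdown can break that assumption. In the wing disc, the pathway restricts its own ligand, Unpaired, so anterior RNAi raises ligand expression and pushes posterior signalling above normal. Whether leg discs respond this way isn't established, so we will proceed as follows.

1. We will raise driver-only larvae carrying the reporter alongside the knockdown larvae, and match them for stage and leg disc type.
2. We will image both groups at identical settings and subtract background.
3. We will calculate remaining activity as knockdown anterior intensity divided by mean control anterior intensity.
4. We will divide knockdown posterior intensity by mean control posterior intensity, and report this as a separate outcome.

A brighter posterior will be rejected as a baseline, since it would exaggerate the knockdown. If the posterior matches controls in intensity and pattern, we may use it for this driver and stage. Until then, every estimate will be normalized to the matching control region.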